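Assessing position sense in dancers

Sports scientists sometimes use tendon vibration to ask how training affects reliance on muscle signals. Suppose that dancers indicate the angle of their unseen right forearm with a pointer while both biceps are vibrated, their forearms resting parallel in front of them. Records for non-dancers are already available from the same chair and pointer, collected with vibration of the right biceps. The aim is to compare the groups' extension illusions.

A direct comparison could mistake a procedural difference for a training effect. The felt position of one forearm depends partly on its parallel neighbour, and vibrating that neighbour's biceps too shrinks the illusion by roughly a fifth, or 2–3°. Retest the dancers with right-sided vibration alone. If both biceps must be stimulated, test both groups with the left forearm rotated outward about 90° at unchanged elevation, which removes most of its influence. Evidence across populations is thin, so verify this in each group by comparing left vibration on and off.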